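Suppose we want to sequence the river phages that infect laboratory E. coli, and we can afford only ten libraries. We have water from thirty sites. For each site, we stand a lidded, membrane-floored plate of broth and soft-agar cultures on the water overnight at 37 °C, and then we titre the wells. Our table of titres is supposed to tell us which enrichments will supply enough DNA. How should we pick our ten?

Before you rank anything, think about that lid. Beneath it, wells lose liquid even though they are sitting on water. Broth titres come out low, agar can come out blank, and you discard sites whose phages you wanted to sequence. So run the plates again with adhesive PCR film stuck tightly around every well, confirm that the volumes held, and choose from those titres. You might object that evaporation draws the phages in, but they get there by diffusion. And what about air? The hosts can still produce phage with the top sealed.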